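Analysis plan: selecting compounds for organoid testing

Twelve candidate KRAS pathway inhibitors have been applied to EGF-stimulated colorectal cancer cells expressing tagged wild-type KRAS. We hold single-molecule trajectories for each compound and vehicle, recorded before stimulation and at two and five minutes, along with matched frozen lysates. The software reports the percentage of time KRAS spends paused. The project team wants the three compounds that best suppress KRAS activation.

Pauses arise when KRAS binds something slow, whether an effector or an upstream activator. After EGF, SOS1 can be trapped roughly twice as much as BRAF, which is probably why inactive, SOS1-gripping S17N can pause more than oncogenic KRAS. A compound that stalls KRAS on SOS1 could likewise raise pausing while blocking activation. Picking the three lowest scores would discard it.

We will therefore proceed as follows.

1. We will rank compounds by GTP loading, measured by pull-down from the lysates.
2. We will calculate trapped time over tracked time at each time point, adding receptor-inhibited wild-type as the low reference.
3. We will track SOS1 and BRAF under matching treatments. Expected trapping is roughly Σ pᵢfᵢ, where pᵢ is the time fraction in each free or bound state and fᵢ is its trapped fraction.
4. Where loading is low but trapping is high, we will compare two-color, area-normalized KRAS–SOS1 pair distances against an inert membrane protein.

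Reports of upstream trapping are mixed, so we will attribute a compound's pauses to SOS1 only if depleting SOS1 reduces them.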